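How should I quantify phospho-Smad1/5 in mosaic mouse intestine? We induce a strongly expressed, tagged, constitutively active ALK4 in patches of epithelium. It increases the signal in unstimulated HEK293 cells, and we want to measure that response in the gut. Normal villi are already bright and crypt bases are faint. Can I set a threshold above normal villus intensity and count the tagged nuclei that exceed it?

Those bright villi are the important detail, because they mean native BMP receptors are already working. They can use the same type II receptors, ACVR2A and ACVR2B, that your overexpressed ALK4 will bind. Tagged cells could lose more signal than they gain, and your threshold would label them unresponsive. Resting HEK293 cells offer little baseline against which to notice this.

Measure continuous nuclear intensity instead. Subtract the value for untagged neighbors at the same height, and retain negative differences. Analyze villi for lost native signaling and crypt bases for direct output, without pooling them. Direct output may be slight wherever Smad2/3, the favored substrates, are plentiful. BMP receptor knockdown provides a useful benchmark for a real drop.

If tagged villus cells are dimmer, raise ACVR2A in them, and run ACVR2A without ALK4 alongside. A rebound specific to the pair suggests that the partner was being hoarded, though it could also reflect stronger ALK4 activity. Treat this as a possibility to check in gut, where ample BMPR2 might prevent any decrease.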